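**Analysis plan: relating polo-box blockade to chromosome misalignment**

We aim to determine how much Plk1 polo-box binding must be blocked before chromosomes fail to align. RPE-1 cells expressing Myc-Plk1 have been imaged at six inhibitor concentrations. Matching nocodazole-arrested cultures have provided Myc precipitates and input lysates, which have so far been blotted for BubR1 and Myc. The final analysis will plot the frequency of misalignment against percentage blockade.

Blockade will be estimated from phosphorylated PBIP1/CENP-U, whose docking site Plk1 creates. BubR1 could inflate the threshold, since Cdk1-primed partners can lose around half their recovery without competition, probably through reduced Cdk1 activity. Neither nocodazole nor okadaic acid reliably prevents this.

**Primary measure.** Using a gel and antibody that distinguish shifted PBIP1, we will compute R as its background-subtracted signal divided by precipitated Myc-Plk1. At each concentration, F = R(inhibitor) / R(vehicle). Misalignment will be plotted against apparent blockade, 1 − F.

**Specificity.** A parallel line will carry bait with an inhibitor-contacting residue mutated, validated in vitro for resistance and phosphopeptide binding. Concentrations that push its F clearly below 1 will be flagged for indirect or off-target effects.

**Priming.** Because resistant bait can keep phosphorylating PBIP1, we will quantify phosphorylated and underphosphorylated forms in both lines' inputs. Conditions that deplete the phosphorylated form will be repeated with shorter exposure.

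**Local verification.** This approach has limited support, with mixed findings elsewhere. Analysts should check whether BubR1 leaves resistant bait in these cells.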